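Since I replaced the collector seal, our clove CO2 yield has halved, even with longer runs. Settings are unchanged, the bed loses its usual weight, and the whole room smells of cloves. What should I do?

Your collector is almost certainly leaking at the new seal. The normal bed weight loss shows that the oil is still being extracted, and the smell suggests it is escaping into the room, so longer runs won't help. Stop and ventilate, since CO2 is escaping too, and fully depressurise the collector before loosening or tightening anything. Wear gloves and eye protection, as clove oil is an irritant.

Most likely the seal is pinched, twisted or sitting on debris. Remove it, clean the groove and mating face, and replace it if it is nicked. Next, compare it with the old seal and the manufacturer's specification, because a slightly wrong thickness or a missing backup ring can also cause a leak. If it is swollen, soft or blistered, suspect the material, since both clove oil and CO2 damage some rubbers. Fit the specified part and close the collector evenly to the recommended tightness.

If the seal looks right, check the connections you disturbed during the job. Make sure the vent hose is reattached and runs to the hood or outside, and that any inlet tube is back at its original depth, since otherwise oil mist can blow straight out of the outlet.

Before loading more cloves, run CO2 through the empty system at low pressure and brush soap solution around the seal and fittings. Bubbles will locate the leak, and an oily streak often marks the spot. If the collector is pressure rated, follow with a 15 minute hold at its normal working pressure once the temperature is steady. Never block the vent of an atmospheric collection bottle.

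Then repeat a batch at your original run time and compare oil collected with bed weight loss. If the system is tight but the yield stays low, check that the collector actually reaches its usual temperature and pressure, as a disturbed cooling line or probe can let oil escape through the vent.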